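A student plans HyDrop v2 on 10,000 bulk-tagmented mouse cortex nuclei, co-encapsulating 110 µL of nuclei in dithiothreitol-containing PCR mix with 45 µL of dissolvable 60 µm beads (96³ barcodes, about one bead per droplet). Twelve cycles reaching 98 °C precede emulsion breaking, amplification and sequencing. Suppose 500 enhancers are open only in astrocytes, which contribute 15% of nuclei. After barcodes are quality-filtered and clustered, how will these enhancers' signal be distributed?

Let's follow an astrocyte enhancer fragment. After bulk tagmentation, Tn5 remains bound and holds it in the nuclear chromatin. Damaged nuclei can shed fragments into the shared suspension, but these are then spread across all droplets, most of which contain no nucleus. Even if ambient DNA supplied 5% of each cell's reads, astrocytes would still show roughly a hundredfold enrichment at these sites. Erasing that contrast would require most of each profile to be ambient.

Next, the fragment could share a droplet or barcode with another nucleus. A 60 µm bead occupies about 113 pL, so 45 µL of packed beads supplies roughly 300,000 droplets. That gives about 0.03 nuclei per droplet, with doublets in roughly 2% of occupied droplets, plus any clumps. With 884,736 barcodes, about 1% of nuclei will also share a barcode by chance. Neither rate could blur a cluster.

Dithiothreitol releases the bead primers, and heat frees the fragment inside its droplet, where oil confines it while its copies are barcoded. Some droplets may merge at 98 °C, but about 97% of potential partners lack a nucleus. Occasional merging therefore mostly splits one cell between two barcodes, and serious mixing would require extensive, visible coalescence. After breaking, the usual cleanup removes spare primers that might relabel copies. Losses during purification and sequencing then thin the signal without moving it between cells.

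You should see the enhancers' signal strongly concentrated in an astrocyte cluster comprising roughly 15% of retained barcodes, with only faint background elsewhere and a few mixed profiles. Because each locus has just two copies and recovery is incomplete, an individual astrocyte will show only a small subset of the 500, roughly a few to a few dozen depending on depth. The pooled cluster should show the set clearly.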